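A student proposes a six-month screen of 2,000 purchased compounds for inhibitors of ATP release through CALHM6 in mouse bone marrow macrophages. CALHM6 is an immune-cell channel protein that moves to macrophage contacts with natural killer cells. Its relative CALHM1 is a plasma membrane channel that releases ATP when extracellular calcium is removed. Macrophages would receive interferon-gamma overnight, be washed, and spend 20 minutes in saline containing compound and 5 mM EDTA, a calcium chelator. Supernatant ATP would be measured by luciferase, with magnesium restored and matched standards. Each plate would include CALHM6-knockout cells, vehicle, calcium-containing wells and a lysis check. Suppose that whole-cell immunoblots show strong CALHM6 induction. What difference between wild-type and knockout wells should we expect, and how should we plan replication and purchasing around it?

The tempting expectation is that wild-type cells release plenty of ATP in EDTA and knockouts release little. That needs CALHM6 to be at the surface, to open when calcium is removed, and to carry a good share of the escaping ATP. What supports each step?

The immunoblot would look identical if every induced molecule sat on an internal membrane. And the protein moves to contacts with natural killer cells, so where is it beforehand? It could slide along the surface, but it could well be delivered from an intracellular store. These wells contain no natural killer cells to prompt delivery. Chelating calcium outside would then do little, even if CALHM6 gated exactly like CALHM1, which is itself only an analogy.

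Would I still see ATP? Quite possibly. I know that removing divalent cations opens connexin hemichannels, which macrophages can express, and EDTA also loosens adherent cells. That could give a convincing calcium-sensitive signal, complete with inhibitors, without involving CALHM6. The lysis check covers rupture, and restored magnesium with matched standards covers interference with luciferase, so I can drop those worries. Neither identifies the release route. Only the knockout does, and as planned its answer arrives after the compounds have been bought.

Might interferon-gamma put enough channel on the surface anyway? It might, but greater abundance is weak evidence for that. My prediction is little or no difference between wild-type and knockout wells, even if both respond to EDTA. I think that is more likely than a usable difference, although intracellular retention remains an inference.

There is therefore no effect size around which to plan screening replication, and extra wells cannot rescue an absent signal. I would first run the exact assay without compounds on three independent marrow preparations per genotype, with and without calcium, treating mice as the replicates. Surface biotinylation alongside would help explain a null result.

The library stays unpurchased unless that pilot shows a reproducible CALHM6-dependent signal well clear of well-to-well scatter. If the genotypes overlap, this version of the screen should be dropped.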